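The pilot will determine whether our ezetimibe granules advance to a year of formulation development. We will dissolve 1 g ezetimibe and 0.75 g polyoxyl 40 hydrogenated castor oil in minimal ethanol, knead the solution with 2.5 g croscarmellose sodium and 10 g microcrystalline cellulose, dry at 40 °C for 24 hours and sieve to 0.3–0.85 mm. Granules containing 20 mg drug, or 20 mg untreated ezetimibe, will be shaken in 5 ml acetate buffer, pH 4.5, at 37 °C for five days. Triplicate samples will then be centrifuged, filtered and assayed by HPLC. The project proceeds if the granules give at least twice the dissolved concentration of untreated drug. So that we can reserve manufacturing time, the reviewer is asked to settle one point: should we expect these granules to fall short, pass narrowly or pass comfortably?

The HPLC assay will count all ezetimibe that passes the filter, whether free in water or held in surfactant micelles. Granules containing 20 mg drug carry 15 mg polyoxyl 40 hydrogenated castor oil, giving 3 mg/ml in the vial. That is roughly ten times a typical critical micelle concentration, and neither ordinary centrifugation nor filtration removes micelles.

Five days of shaking could argue for failure, since any amorphous drug formed on drying has time to recrystallize. However, that would remove only supersaturation, whereas micellar solubilization persists at equilibrium. Ezetimibe is lipophilic and un-ionized at pH 4.5, with a typical aqueous solubility of around 1 µg/ml. Doubling that requires the surfactant to carry only about 0.03% of its own weight in drug. Even an assumed modest loading of 0.3% would add 9 µg/ml.

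The cellulose and croscarmellose could adsorb surfactant, but these hydrophilic solids would have to remove most of it to erase the effect. Their swelling will reduce the recoverable liquid without stripping it of micelles. Drug supply is not limiting at 4 mg/ml, and substantial degradation is unlikely in mildly acidic buffer. Filter adsorption would probably take proportionally more from the dilute control, widening the ratio.

The granules should therefore pass comfortably, probably by around tenfold or more, with high confidence in the pass and less in its size. The risk is that this reflects only surfactant confined to 5 ml, an advantage that could largely disappear on dilution in the gut. Before the pass commits a year of development, the pilot should include untreated drug with 15 mg of the surfactant, to show whether granulation adds anything to this result.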